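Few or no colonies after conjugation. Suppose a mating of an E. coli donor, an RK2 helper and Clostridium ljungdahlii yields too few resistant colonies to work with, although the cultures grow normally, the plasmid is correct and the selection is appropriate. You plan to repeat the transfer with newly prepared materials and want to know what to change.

Check when the mating agar was poured and how much liquid goes onto it. Remaking the plates works against you, because fresh agar lowers the yield in this system, and two days old still counts as fresh. A large spreading volume lowers it too. Concentrating the cells solves only part of the problem: 100 µL on a two-day-old plate performs about like 1 mL on a two-week-old plate, whereas 100 µL on the older plate beats either. The likely reason is that dry agar draws off liquid and keeps cells touching.

To correct both, pour rich agar without antibiotics about two weeks in advance, and make sure it is well dried and anaerobic. Wash the donor and helper to remove antibiotics and oxygen, resuspend them in 100–200 µL of anaerobic medium, and add the recipient pellet resuspended in its residual liquid. Spread about 100 µL per plate and let it dry during 12–20 hours of anaerobic incubation at 37 °C, then harvest and select. Schedule the repeat for when the plates are ready.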